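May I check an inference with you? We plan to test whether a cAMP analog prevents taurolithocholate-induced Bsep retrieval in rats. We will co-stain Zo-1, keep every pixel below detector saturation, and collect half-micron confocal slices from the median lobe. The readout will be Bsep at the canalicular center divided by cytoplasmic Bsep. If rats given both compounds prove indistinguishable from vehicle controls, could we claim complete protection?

Clipping of bright canaliculi would be the obvious way to get a false match, but your detector settings exclude it. The less obvious difficulty is that you would be claiming equality from a spot whose contents vary with the level of the cut. Whenever a reading depends on whether the focal plane happens to strike material or a gap, groups that truly differ can look alike.

For you, the material is microvillar membrane and the gap is the lumen. A dark center could belong to a fully protected canaliculus sliced through open space, or to one that has lost transporter. That is the likely reason, though an unproven one, why center ratios understate differences. Partial protection would leave just the sort of small residual retrieval that you could miss, so I wouldn't call the protection complete.

Move the measurement to the tight junctions, where a balanced pair of Zo-1 peaks places membrane in focus, and discard the central signal. Select on Zo-1 only, with peaks 0.8–2.5 µm apart and within 15% in height, and retain the 20–30 profiles per image with the best symmetry and deepest valleys. Total the Bsep in 0.5 µm windows on both peaks. Divide it by the total from the adjacent outer 0.5 µm windows and two deeper 1 µm windows. Verify that taurolithocholate alone lowers this ratio, then report the difference between co-treated and vehicle rats with a confidence interval based on animals.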